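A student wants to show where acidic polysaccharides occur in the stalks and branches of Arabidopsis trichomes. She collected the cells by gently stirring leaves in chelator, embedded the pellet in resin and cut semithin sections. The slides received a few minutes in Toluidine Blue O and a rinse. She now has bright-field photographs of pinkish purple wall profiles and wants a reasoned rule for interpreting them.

The rule follows from the two conditions that produce color.

1. A wall must contain acidic groups that bind the dye, and the dye must reach them before the rinse.
2. A pale wall could fail either condition. Paleness is therefore informative about composition only after the dye has had time to enter.
3. Whole Arabidopsis trichomes collected by stirring need roughly an hour to color, whereas bead-vortexed ones need about five minutes. Wall damage probably speeds entry, though this has not been demonstrated. Pale, whole, stirred cells consequently call for longer staining before anyone infers missing pectin.
4. This student's cells were sectioned. The knife exposed the interior of each wall directly to the stain, however gently the cells were collected.

It follows that the customary few minutes are sufficient here. She should mark pinkish purple profiles as positive for acidic polysaccharides, note faint and clear profiles separately, and compare stalks with branches on sections of equal thickness that were stained together. Her existing photographs are suitable for that purpose.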